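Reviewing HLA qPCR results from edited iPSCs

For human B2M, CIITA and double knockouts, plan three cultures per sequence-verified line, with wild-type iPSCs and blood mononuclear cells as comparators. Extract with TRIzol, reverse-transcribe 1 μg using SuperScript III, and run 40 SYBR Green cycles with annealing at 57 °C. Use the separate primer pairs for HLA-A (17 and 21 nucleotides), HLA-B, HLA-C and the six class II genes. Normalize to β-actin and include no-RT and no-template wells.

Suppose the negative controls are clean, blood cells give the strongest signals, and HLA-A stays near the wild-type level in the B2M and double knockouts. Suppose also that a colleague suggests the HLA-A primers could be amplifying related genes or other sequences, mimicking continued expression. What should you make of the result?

Read this as continued HLA-A transcription, which is the expected result. B2M protein is needed for class I heavy chains to fold stably and reach the cell surface, but it is not needed to transcribe their genes. CIITA mainly controls class II and is barely expressed in undifferentiated iPSCs, so removing it too should leave HLA-A mRNA about the same. Stronger signals in blood cells also fit, since iPSCs express class I weakly.

Cross-amplification is possible among such similar genes, but to change the conclusion, HLA-A mRNA would have to have fallen while another product concealed the drop. Neither edit gives a reason to expect that fall. The clean controls argue against genomic DNA, contamination and primer dimers, and any contribution from HLA-B or HLA-C would be shared by wild-type and edited cells.

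Record HLA-A transcript levels as essentially unchanged, fully consistent with successful knockouts. The loss of class I in these lines is expected at the cell surface, where flow cytometry would show it.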